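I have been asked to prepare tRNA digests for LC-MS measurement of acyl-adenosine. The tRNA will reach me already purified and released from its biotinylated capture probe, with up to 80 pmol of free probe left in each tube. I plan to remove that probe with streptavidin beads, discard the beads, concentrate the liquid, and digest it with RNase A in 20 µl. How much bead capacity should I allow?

Spare beads are costly when captured tRNA is digested on them in a small volume. With *E. coli* phenylalanine tRNA on one bead product, doubling an already sufficient amount loses about 60% of the signal.

My beads, though, will be in the waste before the enzyme goes in. Nothing has to be digested on them or recovered from them. Their only job is to remove free probe, so extra capacity is a sensible margin. I will use my usual comfortable excess over the 80 pmol, treat every tube alike, and digest the cleared liquid.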